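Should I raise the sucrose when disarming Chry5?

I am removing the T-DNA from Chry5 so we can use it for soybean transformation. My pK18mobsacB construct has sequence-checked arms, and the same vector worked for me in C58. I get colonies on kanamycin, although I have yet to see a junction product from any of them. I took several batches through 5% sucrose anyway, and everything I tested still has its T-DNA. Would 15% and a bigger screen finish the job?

Best answer: Harsher sucrose and more colonies are the natural first moves, but both assume that the donor integrated. Your PCR suggests it never did. Suicide vectors can give no crossovers in Chry5 despite working elsewhere, and native resistance could explain those colonies. Plate untransformed cells on kanamycin and spectinomycin.

Then give recombination more generations by letting the donor replicate:

1. Build a pVS1 plasmid without T-DNA borders, carrying sacB, eforRed and a backbone resistance marker.
2. Add 1 kb arms from beyond the outermost borders, enclosing spectinomycin resistance and sfGFP between direct FRT repeats.
3. Electroporate and select on 100 µg/mL spectinomycin for three days at 28°C.
4. Culture about eight colonies individually overnight without antibiotics.
5. Plate on M9 with spectinomycin and 10% sucrose, and restreak green colonies that stay free of red. Red means the backbone survived.
6. Verify with primers external to both arms, excise using Flp, and cure the Flp plasmid.

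Finish with genome sequencing, a gall assay against the parent, and a reporter delivery test. No reliable frequency is available, so keep spare plates.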